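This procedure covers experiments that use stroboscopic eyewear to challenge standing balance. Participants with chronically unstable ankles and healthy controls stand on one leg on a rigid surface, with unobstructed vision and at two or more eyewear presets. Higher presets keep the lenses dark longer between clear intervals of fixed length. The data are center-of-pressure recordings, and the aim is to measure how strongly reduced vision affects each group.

1. Convert each preset's timings, in seconds, to frequency, 1 / (clear + dark), and occluded fraction, dark / (clear + dark). One falls as the other rises, so preset numbers do not form a difficulty scale.
2. Model presets as unordered categories, because a slope can hide a large but flat response. Healthy sway generally levels off by about 50% occlusion. Unstable ankles may fare worse at the faster, nominally easier preset. Assume neither pattern for milder occlusion or moving tasks.
3. Rotate preset order across participants. The reversal is weakly supported, and checking it requires separating it from practice.
4. Choose total or mediolateral velocity in advance to avoid selecting among outcomes, and express it as 100 × (condition − baseline) / baseline.
5. Run a two-sided group-by-preset interaction test before averaging presets, since the faster one may distinguish the groups better.
6. Review raw velocities and repeated attempts within each group before ranking presets, because retries add practice and fatigue.
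7. Build any progression from pilot trials that include open and closed eyes, which provide reference points for difficulty.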